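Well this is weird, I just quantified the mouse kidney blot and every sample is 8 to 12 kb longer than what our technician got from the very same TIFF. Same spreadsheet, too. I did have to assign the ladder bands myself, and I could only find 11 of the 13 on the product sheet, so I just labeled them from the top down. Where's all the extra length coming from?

Most likely it comes from your ladder assignment. If the two missing bands are the largest, because they merged or transferred poorly, labeling from the top gives every band the size of one two steps larger. That inflates every sample. Had you only lost the two smallest, your labels would have been right.

The quickest check is to compare your band positions and assigned sizes with the technician's. Then redo the calibration:

- Anchor on a band you can identify from the product sheet by brightness or distinctive spacing, and label outward. Counting from the bottom can also fail, since small bands run off.
- Raise the display contrast to look for faint bands or a thick, merged one at the top. Leave unresolved bands out of the fit.
- Plot log size against migration. A kink suggests a skipped band, although a uniformly shifted ladder can still look smooth.
- Recalculate one lane. If moving your labels two sizes down reproduces the technician's number, you have your explanation.

If your assignments already match, compare lane boxes and background subtraction, since including signal near the wells raises the mean. Also check that ladder and sample distances share the same origin and units.

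Mouse telomeres can extend beyond the highest resolved marker, so flag those sizes as extrapolated, and save an annotated ladder image beside the TIFF.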